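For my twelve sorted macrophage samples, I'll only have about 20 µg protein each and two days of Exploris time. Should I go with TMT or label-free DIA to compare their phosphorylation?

I'd use TMTpro. Pooling gives you about 240 µg for one enrichment, which is much more forgiving than twelve 20 µg enrichments, and a single plex leaves few missing values.

Lyse with phosphatase inhibitors, digest using SP3 or S-Trap, and label each sample with about 80 to 100 µg of reagent in a small volume at pH 8.5. Check that labeling exceeds 95% before quenching and pooling. Desalt, save 5% for protein measurements, and enrich the rest on Fe-NTA, keeping the flow-through. TMT-labeled phosphopeptides can bind poorly in standard loading buffers, so try 0.5% acetic acid in water, near pH 3. Split the eluate into about six high-pH fractions on a StageTip.

Run two-hour gradients with MS2 at 45,000 resolution, a 0.7 m/z isolation window and roughly 100 to 120 ms maximum injection time. That leaves time for the proteome and QC. The main cost is ratio compression, since the Exploris has no SPS-MS3, though FAIMS helps if available.

Choose DIA if your lab already has reliable low-input enrichment, more samples will arrive later, or accurate fold changes matter most. Twelve one-hour runs, randomized and searched library-free with site localization, would fit easily, but expect more missing values.

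Either way, rehearse on 20 µg of spare macrophage lysate. Milder loading may not help with TMTpro or your resin, so first compare phosphopeptide signal from both buffers on a split labeled pool. Keep the sort cold and consistent, and wash away serum or BSA before lysis, since it inflates the protein assay and could leave you with much less cellular material than you think.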